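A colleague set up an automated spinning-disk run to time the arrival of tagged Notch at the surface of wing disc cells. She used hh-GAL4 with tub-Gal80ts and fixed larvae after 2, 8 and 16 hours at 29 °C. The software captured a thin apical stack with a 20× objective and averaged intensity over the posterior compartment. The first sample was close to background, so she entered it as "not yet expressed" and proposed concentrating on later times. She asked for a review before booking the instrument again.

Averaging an apical image over the compartment is the routine readout, but it can miss early expression in two ways. After two hours of induction, Notch may be present in just a scattering of cells, whose signal is diluted by negative neighbours. It also sits deeper, in endoplasmic reticulum puncta surrounding the nucleus.

She should reimage the first slides before accepting that entry. The run needs a high-magnification objective, tiles across the posterior domain and stacks spanning the epithelium. She should inspect individual cells against anterior background and confirm the puncta with Calnexin in a fresh preparation.

If separate positive cells are present, two hours becomes her pulse. She can then move larvae back to 18 °C and fix after 0, 1, 2 and 4 hours, expecting reticulum, Golgi, apical membrane and finally endosomes as well. If none are present, she should lengthen the pulse gradually. This schedule has only qualitative support and needs checking with compartment markers. Surface arrival should fall roughly two hours into the chase, which her proposed sampling would skip.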